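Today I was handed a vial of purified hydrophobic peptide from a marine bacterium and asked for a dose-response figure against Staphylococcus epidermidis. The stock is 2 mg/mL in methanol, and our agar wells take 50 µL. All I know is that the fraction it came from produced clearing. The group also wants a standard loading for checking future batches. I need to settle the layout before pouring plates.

Normally I would start with neat stock, make a few doubling dilutions and fit squared zone width against log dose, but that assumes more peptide never gives less clearing. With compounds like this, a zone can peak and then be gone at a tenfold higher loading. My short series could sit mostly above the useful range.

So I will begin with 100, 50, 5, 0.5 and 0.05 µg in 50 µL each, spanning 2 mg/mL to 1 µg/mL, plus methanol alone. The second round gets twofold steps on either side of the strongest response and across both boundaries. I should leave plenty of space around the middle doses.

If neat stock gives nothing, I will rerun it beside its own active dilution to exclude degradation and an unresponsive lawn.

My figure will retain every blank and mark the lowest active, best and highest active loadings. Batch checks should use a dose near the best one.

This effect is thinly documented and unexplained. If my zones simply keep growing, I will use the normal fit within that range.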